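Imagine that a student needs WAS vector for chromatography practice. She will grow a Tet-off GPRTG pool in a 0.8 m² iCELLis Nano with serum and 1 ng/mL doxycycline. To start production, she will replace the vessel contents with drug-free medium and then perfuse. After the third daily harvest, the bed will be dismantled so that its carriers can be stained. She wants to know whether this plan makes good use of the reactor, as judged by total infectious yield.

**Question 1. When can replacing the vessel contents reduce the amount of vector collected?**

It can do so when harvesting continues for about a week. A full exchange washes a fixed bed, and output can peak early and then drop. For a long run, it is better to leave the medium in place and dilute the doxycycline by perfusing drug-free medium at about 0.16 mL/cm² per day. This can keep production going longer and yield something like a quarter more over seven daily harvests. That figure is provisional, because the two approaches have not been compared extensively.

**Question 2. Which detail determines whether this concern applies to the student?**

The bed will be dismantled after the third harvest. The benefit of gradual induction comes from later collections, which she will never make, so the concern does not apply. She would get only the slower start, which can mean about a third less vector across three harvests, an estimate that is just as rough. Nor should she reject the exchange because rinsing makes cell stacks inconsistent. Exchanged fixed-bed runs can reproduce well.

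**Question 3. How should she carry out the run and calculate its yield?**

She should grow the cells in doxycycline as planned, drain the vessel at induction and refill it with doxycycline-free medium. She should then perfuse with the same drug-free medium. At 0.16 mL/cm² per day, her 8,000 cm² bed would need about 1.3 L daily, in addition to the refill.

For each of the three harvests, she should record the volume in milliliters and measure the titer in transducing units per milliliter. Multiplying each pair and adding the three products gives the cumulative yield. She can then remove the carriers for staining. Her induction matches her harvest window, so she should keep the volume exchange and run the plan as written.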